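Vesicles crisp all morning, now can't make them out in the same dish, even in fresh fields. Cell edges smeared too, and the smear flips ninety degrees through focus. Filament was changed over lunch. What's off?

That's astigmatism, almost certainly from the filament change. The ninety-degree flip is the giveaway, and small vesicles disappear first.

Check filament saturation and gun tilt and shift, then center the objective aperture with the wobbler until the image stops moving sideways. On a small, bright, round particle on the film, go above your working magnification and focus midway between the two smears. Adjust the X and Y stigmators in turn, refocus, and repeat until it blurs evenly on both sides. Use your imaging voltage and spot size, and an expendable area.

Recheck in half an hour, since new filaments drift. If the stigmators run out of range, ask whoever changed it to check filament centering and look for a dirty Wehnelt or aperture.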